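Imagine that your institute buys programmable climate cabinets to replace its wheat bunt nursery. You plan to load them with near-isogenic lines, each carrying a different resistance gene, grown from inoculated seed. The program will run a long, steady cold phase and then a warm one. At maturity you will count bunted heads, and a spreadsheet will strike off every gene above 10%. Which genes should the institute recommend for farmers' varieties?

A bunt gene can fail indoors and pass in the field against the very same spores, while the controls look perfect. That happens with prolonged cold and greenhouse growth, and your cabinets might do it too. So run cabinets and nursery together for a season, with one spore batch, similar plant numbers and a susceptible control, and compare each gene's verdicts. Cold may be partly responsible, but you can spot a conflict without explaining it. Move the genes that agree into the cabinets. For cabinet-only failures, my starting choice is to retain them alongside other effective genes and give them another nursery year.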